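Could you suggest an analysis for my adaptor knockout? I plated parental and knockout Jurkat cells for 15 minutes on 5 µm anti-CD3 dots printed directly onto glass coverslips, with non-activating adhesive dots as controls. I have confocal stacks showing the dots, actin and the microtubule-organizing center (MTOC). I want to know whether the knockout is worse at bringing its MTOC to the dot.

Most people would start by measuring MTOC-to-dot distance, and here that is right. Such distances mislead when Jurkat cells engulf anti-CD3 beads, carrying the target inward without a surface synapse. Your dots are printed on glass and cannot be swallowed.

Measure in three dimensions for at least 70 cells per condition from random fields. Check in xz and yz that polarized MTOCs are centered at the contact, and take your threshold from the control dots. Then compare the two lines, also reporting MTOC height over cell height to allow for spreading.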